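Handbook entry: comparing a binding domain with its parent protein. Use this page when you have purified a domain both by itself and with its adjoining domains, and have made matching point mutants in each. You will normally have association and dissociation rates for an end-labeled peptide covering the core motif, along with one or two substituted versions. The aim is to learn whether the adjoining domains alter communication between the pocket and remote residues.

1. Add a longer peptide, extended with the partner's native sequence, and measure the same mutations in both constructs before interpreting any residue. Coupling reflects the entire complex, including ligand and dye. Strong remote couplings can disappear with extension, leaving the two maps more alike. This can happen even when affinity barely moves and the couplings recur at a second peptide position. If protein is scarce, cover the cycles you will discuss and a few near-zero controls.

2. Inspect the traces in every condition, because a short peptide may reveal two conformations where a long one gives one phase. Take Kd = koff/kon from phases of the same conformation, and record your choice.

3. Compute coupling as RT ln[(Kp × Kl)/(Kw × Kpl)], using the Kd values for the protein mutant (p), ligand mutant (l), wild-type pair (w) and double mutant (pl). Write down that negative means more than additive weakening, since some authors reverse the sign.

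4. Subtract isolated from multidomain coupling for each residue and peptide. Propagate errors and replicate several whole cycles. Even careful work leaves about 0.1 kcal/mol of scatter per coupling, so differences under 0.2–0.3 kcal/mol carry little weight.

5. Compare those differences across peptides. Survival supports an effect of the adjoining domains for the ligands tested, whereas disappearance makes the difference specific to one complex. With only one peptide, name its length and label in your conclusion and make no residue-level rewiring claims.

6. To distinguish length from dye position, move the label or measure both lengths unlabeled by competition. Extension changes both at once, so it cannot establish that either map is the true one.

Evidence for this length effect is narrow, so let your own measurements establish its size and direction. The control matters less if your short peptide is the entire natural ligand.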